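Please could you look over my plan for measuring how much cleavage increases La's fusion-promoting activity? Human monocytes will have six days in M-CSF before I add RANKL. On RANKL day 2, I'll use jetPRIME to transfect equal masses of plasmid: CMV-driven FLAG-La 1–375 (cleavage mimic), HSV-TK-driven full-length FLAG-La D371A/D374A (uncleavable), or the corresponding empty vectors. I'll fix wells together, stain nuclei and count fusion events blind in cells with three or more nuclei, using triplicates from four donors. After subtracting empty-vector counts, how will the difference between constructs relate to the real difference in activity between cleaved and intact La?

Let's imagine that the cleavage mimic wins clearly in all four donors, both empty vectors look fine, and our estimate is still wrong. Working backwards, the extra fusion depends on both the activity of each La molecule and how much La reaches the surface. We have changed the promoter along with the protein, so we have changed both things at once.

CMV is generally much stronger than HSV-TK, roughly severalfold to tens of times, although the ratio in these cells needs measuring. Equal plasmid masses will therefore probably give much more La 1–375 than uncleavable La. That gap is large enough to produce the whole apparent advantage even if the two forms are equally active. Empty vectors cannot reveal it, because they make no La. Subtracting them removes the effects of transfection and backbone while leaving the dose difference intact. Nor can we simply divide fusion by FLAG signal, since fusion may have a threshold or saturate.

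We might also worry about endogenous La, which is being cleaved as these cells begin fusing. If it nearly saturated the response, it would compress the difference between constructs. But it is present in both arms, and we have no reason to expect it to cancel the promoter imbalance.

So the measured difference will most likely overstate the gain in activity from cleavage, and could show a gain where none exists. We should put both constructs in the same backbone with the same promoter, then titrate each while holding total DNA constant. We can check transfection efficiency and FLAG-La abundance, confirm that the uncleavable form stays intact, and compare fusion at matched expression below saturation. We should also stain unpermeabilized cells for surface FLAG. Matching total La measures the overall benefit of the cleaved form, including delivery to the surface, while matching surface La gets closer to its intrinsic fusion-promoting activity.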